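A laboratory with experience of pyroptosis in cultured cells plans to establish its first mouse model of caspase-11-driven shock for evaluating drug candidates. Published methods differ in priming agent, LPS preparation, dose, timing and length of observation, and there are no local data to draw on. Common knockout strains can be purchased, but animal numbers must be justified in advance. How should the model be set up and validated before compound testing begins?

The best starting point is a poly(I:C)-primed model, validated against both Casp11 and Tlr4 knockouts. Priming induces caspase-11, but death at lower LPS doses can still require TLR4, letting a TLR4 blocker pass as a caspase-11 inhibitor. Use C57BL/6 mice aged 8 to 12 weeks, avoiding 129 strains, which lack functional caspase-11. Buy single lots of high molecular weight poly(I:C) and ultrapure O111:B4 LPS, and check the LPS by macrophage transfection.

Give poly(I:C) at 10 mg/kg i.p., followed seven hours later by LPS in PBS i.p. The threshold may vary with colony and lot, so pilot doses around 25 mg/kg in three or four mice per genotype each, including controls for each agent alone. Choose the lowest dose reliably bringing Tlr4 knockouts to predefined humane endpoints. Record temperature and clinical scores every two hours through the acute phase, including overnight, then regularly to 72 hours, since Tlr4 knockouts succumb later.

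Next, compare wild types with matched Casp11 knockouts, randomized and blinded, across two independent days. Expect partial protection. Distinguishing 25% from zero survival with 80% power takes 25 to 30 per group, so size a log-rank comparison from pilot survival times. Require a survival advantage and reduced plasma IL-1β and IL-18, with early TNF largely preserved. Add Gsdmd knockouts if candidates target the pore.

Don't lower the dose to widen that advantage. If no dose overcomes Tlr4 knockouts while preserving it, survival cannot isolate caspase-11 in that colony. If wild types stay well, check splenic caspase-11 induction. Unprimed LPS at roughly 40 to 54 mg/kg is the fallback, though it cannot exclude TLR4 blockade. Finally, confirm vehicle tolerability, dose candidates after priming so that blocked induction isn't mistaken for inhibition, and check that they also protect Tlr4 knockouts.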